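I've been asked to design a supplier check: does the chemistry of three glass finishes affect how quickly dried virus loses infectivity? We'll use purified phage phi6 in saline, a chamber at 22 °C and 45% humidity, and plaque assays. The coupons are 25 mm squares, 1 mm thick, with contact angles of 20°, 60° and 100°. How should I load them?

Left to itself, each sample would decide how far my inoculum spreads. Whenever an outcome depends on local crowding, delivering equal amounts can give unequal treatments, because those amounts end up occupying different spaces.

Here a 2 µL drop would cover about 12, 5 and 2.5 mm² on the three finishes. Virus dried on glass stays detectable longer in denser deposits, so the 100° finish, at nearly five times the density of the 20° one, would look worst even if all three were chemically inert. We could reject a supplier over drop shape.

So the quantity to hold constant is infectious units per wetted area. I'll mark the same area on every coupon and spread the same dose and volume over it, checking that the liquid neither retracts nor escapes. If it won't stay put, I'll photograph the footprints and set each concentration to target density × footprint / drop volume, then report the unequal doses and drying times. Either way, every finish must start several logs above detection, and each gets a second series at one tenth the density, so that I can measure how much density matters for our phage.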